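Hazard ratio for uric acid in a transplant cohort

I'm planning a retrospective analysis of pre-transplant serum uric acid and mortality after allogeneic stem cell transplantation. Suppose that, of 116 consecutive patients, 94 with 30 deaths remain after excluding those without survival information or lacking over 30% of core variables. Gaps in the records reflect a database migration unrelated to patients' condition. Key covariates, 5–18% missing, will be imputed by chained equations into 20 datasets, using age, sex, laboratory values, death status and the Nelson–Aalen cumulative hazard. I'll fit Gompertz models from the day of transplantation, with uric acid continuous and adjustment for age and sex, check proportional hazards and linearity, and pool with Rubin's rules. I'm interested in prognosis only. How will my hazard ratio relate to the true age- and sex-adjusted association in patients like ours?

Imputation is the step most able to alter the association while appearing merely to fill gaps. If it ignored outcome, the imputed values would be unrelated to death and would dilute the hazard ratio. You include both death status and the Nelson–Aalen hazard, along with the adjustment variables, which preserves that relationship to a good approximation. With 5–18% missing, any residual distortion should be small, and Rubin's rules carry the added uncertainty. Excluding 22 patients would matter if their absence depended on outcome, but losses from an unrelated migration should cost only precision.

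The serum value also has a history. Allopurinol, hydration and diuretics change uric acid in the patient, but for prognosis those influences are part of the marker as it is measured in practice. Rasburicase is different because it keeps destroying urate in the tube unless the sample is chilled. It would have to affect a fair number of patients to move your slope much, which is unlikely in routine pre-transplant testing. Any near-zero results are worth checking against the drug chart.

The Gompertz baseline may not capture an early mortality peak exactly, but moderate misfit usually changes a covariate's hazard ratio little compared with the uncertainty from 30 deaths. Three predictors are reasonable for that number of events, and a Cox fit would show whether the baseline matters.

Your hazard ratio should be an approximately unbiased but imprecise estimate of the true age- and sex-adjusted association. As a rough guide, the standard error of the log hazard ratio per standard deviation of uric acid will be about 0.2, giving a 95% interval extending about 1.5-fold either way. A true value of 1.5 could therefore plausibly appear as anything from 1.0 to 2.2. You can proceed as planned, bearing in mind that an interval including 1 would not exclude a useful association.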